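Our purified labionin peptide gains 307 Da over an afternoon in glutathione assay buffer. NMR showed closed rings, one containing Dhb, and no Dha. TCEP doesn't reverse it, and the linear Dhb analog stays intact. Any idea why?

Most likely glutathione is adding to the ring Dhb. A gain of 307 Da that survives TCEP fits Michael addition, whereas a mixed disulfide would add 305 Da and be reducible. Dhb usually reacts slowly, but labionin formation can activate an adjacent Dhb, possibly by distorting it, so your linear control doesn't clear it. Check whether yours directly follows the central labionin residue, since activation elsewhere is less certain.

A less likely possibility is that the labionin thioether opens by retro-Michael elimination, briefly exposing a Dha that glutathione traps. This gives the same mass, and NMR could miss a small open population.

To tell them apart:

- Take a proton spectrum of the isolated adduct. Loss of the Dhb vinyl quartet indicates direct addition, while its survival points to ring opening.
- If material is scarce, remove excess glutathione, treat with TCEP and then iodoacetamide, and compare with the parent. An adduct-specific gain of 57 Da suggests a cysteine freed by opening.
- If that is ambiguous, make more adduct for NMR. Replacing the Dhb-forming threonine with alanine is an unreliable control, because it can switch labionin to lanthionine plus a reactive Dha.

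For the assay, substitute 0.1 to 0.5 mM TCEP if you only need a reductant, checking peptide stability first. If glutathione is essential, lower its concentration, work near pH 6.5 and add peptide last, which limits either route. Measure intact peptide at the endpoint, since your earlier results may partly reflect the adduct.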